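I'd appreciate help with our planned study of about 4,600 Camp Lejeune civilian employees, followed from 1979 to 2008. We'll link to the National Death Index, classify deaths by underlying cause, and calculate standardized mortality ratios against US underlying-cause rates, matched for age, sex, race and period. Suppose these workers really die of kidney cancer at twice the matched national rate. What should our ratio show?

Each step between a death and the final ratio can filter the count, so the question is whether it filters the workers and the national reference differently.

Assigning one underlying cause discards kidney cancers listed only as contributing conditions. However, the US rates discard them under the same rules. If, for illustration, 85% of relevant deaths are coded to kidney cancer in both populations, that factor cancels and a doubling remains a doubling. Distortion would require certifiers to treat these workers differently, and erasing the excess would require them to assign kidney cancer half as often. That is implausible for a cancer that, when fatal, is usually recorded as the underlying cause. Contributing causes matter more for conditions such as chronic kidney disease. The change from ICD-9 to ICD-10 in 1999 likewise affects both sides, provided the same code groups are used.

Record linkage acts only on the cohort, so its losses do not cancel. A missed death removes an event and may add false person-time. With good identifiers, though, the National Death Index misses only a few percent of deaths, and a 5% loss would merely move 2.0 to about 1.9.

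The remaining limitation is the small count. About 4,600 people followed for up to 30 years provide at most 138,000 person-years. At a rough matched rate of 4 to 6 per 100,000, about five to eight kidney cancer deaths would be expected, and ten to sixteen observed under a doubling.

The ratio should therefore be about 2, and the underlying-cause comparison is appropriate as planned. The estimate will be imprecise: twelve deaths against six expected would give 2.0 with an exact 95% interval of about 1.0 to 3.5, so a real doubling could still miss statistical significance.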